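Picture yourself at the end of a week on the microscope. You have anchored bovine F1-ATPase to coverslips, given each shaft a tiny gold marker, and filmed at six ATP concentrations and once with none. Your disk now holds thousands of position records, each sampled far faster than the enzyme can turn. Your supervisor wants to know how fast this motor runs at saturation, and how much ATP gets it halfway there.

You will be tempted to pick the beautiful circles. But that can throw away most working motors and leave you the slower ones. Wide orbits may suffer more drag, although that is unproven. Now, what happens if every speed is low by the same fraction? Vmax falls, Km stays put, and the curve fits just as well. You get no warning.

Could you follow the angle of the smudges too? Unfortunately, when noise throws a point across the center, you can lose a turn.

So write each position as x + iy and take the two-sided power spectrum. Jitter puts equal power, on average, into the forward side, F, and the reverse side, R. Rotation favors F. Above the drift frequencies, divide the sum of F − R by the sum of F + R. Keep single markers scoring at least 0.15, and get stricter until hardly anything passes without ATP. Next, fit a Gaussian to F − R during sustained spinning. Its center is your speed, and those are the speeds you average. The spectrum must do both jobs, choosing and measuring.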